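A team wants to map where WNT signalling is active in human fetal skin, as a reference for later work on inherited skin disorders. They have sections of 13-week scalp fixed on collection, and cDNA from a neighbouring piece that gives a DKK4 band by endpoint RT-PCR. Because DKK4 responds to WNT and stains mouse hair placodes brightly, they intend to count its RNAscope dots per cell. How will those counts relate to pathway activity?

Dots reflect individual transcripts within a thin section, whereas endpoint PCR amplifies pooled transcripts exponentially. Trace expression can therefore produce a band without staining. Native human placodes express other WNT targets but almost no DKK4, so expect background counts despite active signalling.

Missing placodes, degraded RNA or a failed probe would also give background. Exclude the first two by co-staining EDAR. Exclude the third by inducing DKK4 in human explants (250 ng/mL WNT3A, 500 ng/mL RSPO2, about 20 hours), with a vehicle control because culture itself induces some. Map activity using other targets, such as LEF1.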